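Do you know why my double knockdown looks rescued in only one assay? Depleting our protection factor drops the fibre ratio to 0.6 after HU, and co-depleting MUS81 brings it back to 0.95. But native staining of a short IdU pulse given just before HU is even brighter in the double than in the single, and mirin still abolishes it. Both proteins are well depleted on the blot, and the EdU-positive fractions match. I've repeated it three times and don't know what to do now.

My best bet is that both assays are right, and losing MUS81 hides the degradation without stopping it. A tract stains as long as one labelled strand survives. If MRE11 removes one strand of a reversed arm, its exposed partner gives both a full-length fibre and bright native staining.

I'd consider three explanations, in this order:

- Partly resected reversed forks accumulate because MUS81 no longer cleaves the leftover strand. That mechanism is uncertain, but fits both the brighter signal and its mirin sensitivity. The double should have fewer breaks than the single, and blocking reversal should remove the staining.
- MUS81 depletion generates its own MRE11-dependent signal on top of a real rescue. In that case, MUS81 knockdown alone will also be bright and is the proper baseline for your double.
- The ratio overstates the rescue, because fully degraded tracts drop out of the scoring or the labels were unequal to begin with. Check absolute lengths and the proportion of first-label-only tracts in your existing images.

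Rather than a fourth repeat, run fibres with and without S1 nuclease, which digests the surviving strand. Use the control, both singles and the double, each untreated, with HU, and with HU plus 50 µM mirin. Permeabilise for 5 to 10 minutes in CSK buffer with 0.5% Triton, wash, and give 20 U/ml S1 in its pH 4.6 zinc buffer for 30 minutes at 37°C. Then wash, scrape, pellet and spread. If S1 shortens the double's tracts relative to digested controls and mirin prevents it, degradation is probably continuing. S1 also cuts gaps, but your nascent signal favours resection.

Collect native IdU and neutral comet samples using the same HU dose and duration as for your fibres, since different timing could itself explain the mismatch. Measure intensity per nucleus, and include a denatured coverslip, because matching EdU fractions doesn't guarantee equal incorporation.

If breaks fall in the double while IdU rises, deplete SMARCAL1 or ZRANB3 next to test for reversal. If breaks persist, another nuclease may be cutting instead, and I'd try SLX4 depletion. Confirm the effect with a second MUS81 siRNA, keeping electron microscopy with a collaborator as the fallback.

Before calling it a rescue, also check fork restart 30 to 60 minutes after washout, along with survival. Forks can keep their length and still be unable to resume.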